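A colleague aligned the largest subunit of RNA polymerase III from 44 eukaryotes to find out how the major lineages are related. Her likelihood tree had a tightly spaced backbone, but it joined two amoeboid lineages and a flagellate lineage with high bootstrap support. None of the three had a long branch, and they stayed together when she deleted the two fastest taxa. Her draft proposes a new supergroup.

The claim is premature. When faster lineages attract each other, slow ones are left grouped by ancestral residues, and deleting two extremes leaves moderate attraction intact. She should rank divergence independently of her tree by counting unique substitutions at nearly invariant columns and recording where 100 random sequences, added singly, attach under parsimony. She should then remove branches attracting at least 5% and repeat for about four rounds. If her three lineages consistently rank slowest, divergence alone predicts the supergroup. It might be real, but she must report it as indistinguishable from artifact.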